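A hasty analyst might clear a cookie because replicate egg-allergen readings agree and fall below the limit after correction. But if the correction comes from a concentrated reference, it can be far too small. For unknown reasons, the assay detects a lesser fraction at trace levels.

Similarly, stiffness measured on cast gelatin-based gels greatly overstates that of the same ink printed in a particle bath. The prints are probably riddled with pores left when trapped particles melt.

In each case, a calibration carries its original conditions into a setting that lacks them.

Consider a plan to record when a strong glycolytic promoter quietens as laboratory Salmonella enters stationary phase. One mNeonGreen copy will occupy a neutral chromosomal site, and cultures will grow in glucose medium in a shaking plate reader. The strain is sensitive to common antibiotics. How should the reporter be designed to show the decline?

Choosing a degradation tag means importing a calibration, whose predictions will lean toward its source. Plasmid-borne GFP corresponds to the concentrated reference and the casting. It suggests that intermediate AAV will leave ample light, whereas a single-copy reporter can go completely dark, probably because its protein is destroyed before maturing. Unlike a biased reading, darkness cannot be corrected afterwards.

Start instead with nominally slow ASV, particularly for the highly tag-sensitive mNeonGreen. Expect a half-life of around an hour, but test it, because laboratories obtain mixed results. Compare tagged and untagged strains at the same locus with nonfluorescent cells. Add chloramphenicol and spectinomycin, and read every ten minutes for three hours. Subtract background, normalise to optical density, and find when the tagged-to-untagged ratio halves. Do this in both exponential and early stationary phase.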